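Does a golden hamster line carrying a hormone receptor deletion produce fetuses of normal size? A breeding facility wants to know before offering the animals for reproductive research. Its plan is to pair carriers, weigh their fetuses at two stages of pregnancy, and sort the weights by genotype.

Write expected weight as normal weight + shared cross effect + own genotype effect. Subtracting a wild-type sibling removes the first two terms, so uniformly small litters look unremarkable. C57BL/6J Dio3 mouse intercrosses behave this way around embryonic day 14.5. For hamsters the question is open, making the mouse remedy a starting point.

Estimate normal weight at each stage from simultaneous wild-type × wild-type pairings, matched for colony, age and parity. Using litter means, subtract it from the carriers' wild-type offspring to check for a cross effect. Keep those two groups apart, and report this difference beside the sibling comparison.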